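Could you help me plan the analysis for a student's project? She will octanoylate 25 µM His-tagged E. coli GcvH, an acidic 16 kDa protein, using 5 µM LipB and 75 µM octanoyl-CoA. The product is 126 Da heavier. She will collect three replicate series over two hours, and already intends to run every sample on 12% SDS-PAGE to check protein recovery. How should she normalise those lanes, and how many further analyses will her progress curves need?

Both answers depend on what those lanes contain, and you seem to expect two nearly equal masses to give one band. That expectation is weak for any small acidic protein. Such molecules bind SDS poorly, and their mobility corresponds only loosely to their mass.

If your student measures just the band at the starting GcvH position, she will record falling recovery as the reaction succeeds. Normalising to it would distort every point, and she might blame the extra band on proteolysis.

On this gel, octanoylated GcvH forms its own band beneath the apo protein. The reason isn't known, but the separation is clearer than on a 12% native gel, so her recovery gels can also supply the curves.

Have her quench directly in SDS loading buffer to 1×, sampling closely in the first half hour, and confirm beforehand that an apo and endpoint mixture resolves. Recovery is the sum of both GcvH bands. Progress is the lower band divided by that sum, within each lane and excluding LipB. Because the shift is established as a qualitative readout, she should calibrate with known mixtures and check selected, separately quenched points by HPLC. Unless she needs kinetic constants, those few checks and one intact mass of the product are all she needs to add.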